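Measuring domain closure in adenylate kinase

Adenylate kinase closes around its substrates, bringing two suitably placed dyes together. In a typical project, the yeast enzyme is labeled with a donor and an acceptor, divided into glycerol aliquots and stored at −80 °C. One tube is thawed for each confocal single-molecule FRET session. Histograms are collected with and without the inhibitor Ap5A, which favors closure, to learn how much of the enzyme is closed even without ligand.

Every sample here was frozen after labeling, so nothing shows what the histogram looked like beforehand. In dye-labeled EF-Tu, thawing can unpredictably produce a population at efficiency 0.9–1, even after flash-freezing in 25% glycerol. Whether adenylate kinase does this must be tested, because such molecules could be counted as closed. An artifactual fraction f makes a true closed fraction p appear as f + (1 − f)p, so a hypothetical 10% artifact nearly doubles a true value of 10%.

Label a small batch shortly before microscope time, keep it dark on ice, and measure it promptly. Freeze only a backup. Record replicate references without ligand, where spurious high FRET is easiest to see, and with Ap5A.

Start every session, and test every thawed tube, with the ligand-free control. Among doubly labeled molecules, compare the fraction above 0.9 with the reference, and relabel if the increase exceeds the variation among fresh replicates. Deleting those bursts would also discard real closed molecules. Routine freezing becomes reasonable once thawed samples repeatedly match fresh ones.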